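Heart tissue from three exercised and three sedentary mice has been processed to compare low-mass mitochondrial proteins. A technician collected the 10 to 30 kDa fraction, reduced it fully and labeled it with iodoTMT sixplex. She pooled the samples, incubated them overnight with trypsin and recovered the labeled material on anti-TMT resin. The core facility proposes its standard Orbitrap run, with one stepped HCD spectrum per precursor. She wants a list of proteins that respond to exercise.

Accept the facility's standard run and analyze it as an ordinary bottom-up experiment.

**1. When would a single stepped scan be a poor choice, and does that apply here?**

It is a poor choice when iodoTMT-labeled proteins reach the instrument whole. Their reporters require much harsher collisions than their sequence fragments do, so only around one in four cysteine-containing identifications may have six usable channels. Splitting the work between CID at 25% and HCD at 80% lifts that to roughly three in five.

Her overnight trypsin step means that the instrument will see peptides, whatever the size of the original proteins. A stepped scan gets both kinds of ion from a peptide. Splitting the work would only reduce the number of precursors examined, and the completeness figures for whole proteins have no place in her planning.

**2. What steps take her from the sample to the protein list?**

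She should desalt the eluate and acquire high-resolution MS2 spectra that include the reporters at m/z 126 to 131. Next, she searches against mouse sequences with tryptic specificity and iodoTMT on cysteine, holding peptide and protein false discovery rates to 1%. She applies the reagent lot's impurity corrections and discards spectra with faint reporters or substantial precursor interference. She then normalizes loading, sums unique peptides for each protein, and tests the log intensities between groups. Each mouse counts as one replicate, and the p-values need adjustment for the number of proteins tested.

**3. What should she check before trusting the list?**

The routine checks are enough. She should confirm that most identified labeled peptides show every channel and that animals within a group broadly agree. Co-isolation can still pull peptide ratios toward one, so changes may be understated. Because the resin captures only tagged cysteine peptides, some proteins will rest on a single peptide, and she should flag those.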